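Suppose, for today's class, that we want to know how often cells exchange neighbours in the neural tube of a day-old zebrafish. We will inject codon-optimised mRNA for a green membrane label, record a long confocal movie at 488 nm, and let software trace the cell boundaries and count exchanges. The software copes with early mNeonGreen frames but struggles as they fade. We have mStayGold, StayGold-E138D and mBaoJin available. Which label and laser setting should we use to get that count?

A missed boundary can become a false exchange, so the count depends on keeping your signal. It is tempting to install any StayGold and lower the laser. But although all three bleach more slowly at equal power, only mStayGold matches mNeonGreen's brightness here. E138D gives about half and needs doubled power, and mBaoJin is also dimmer. Co-inject membrane mScarlet3, image at identical settings, and compare background-subtracted green divided by red, embryo by embryo, with mNeonGreen. With that match confirmed, record mStayGold at the old power and count exchanges from those movies.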